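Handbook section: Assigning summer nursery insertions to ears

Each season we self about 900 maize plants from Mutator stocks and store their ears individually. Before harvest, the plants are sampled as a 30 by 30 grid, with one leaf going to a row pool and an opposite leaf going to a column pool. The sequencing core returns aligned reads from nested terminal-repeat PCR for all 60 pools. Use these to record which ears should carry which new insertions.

A quick list of abundant sites with two junctions would omit many heritable alleles. Amplification varies enormously between junctions, even within one insertion, although each behaves consistently across pools.

1. Check the transposon bases beyond the primer, because mispriming also produces reads.
2. Move reverse-read starts eight bases left, so both sides of the duplication share a coordinate.
3. Add the ends together and keep one-ended sites, because a real junction can go undetected at high depth.
4. Multiply counts by the mean pool total over the individual pool total, because library sizes differ.
5. Place the detection floor just above background in unrelated pools, because other insertions are no guide to expected abundance.
6. Assign sites exceeding it in exactly one row and one column to that ear, because somatic events should seldom reach opposite leaves. Tolerate tenfold count differences.
7. Record single-axis sites as probably somatic and ubiquitous ones as ancestral, and genotype other shared sites, because none identifies a single ear.
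8. Genotype seedlings, including some from weak and one-ended calls, because inheritance is so far only inferred.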